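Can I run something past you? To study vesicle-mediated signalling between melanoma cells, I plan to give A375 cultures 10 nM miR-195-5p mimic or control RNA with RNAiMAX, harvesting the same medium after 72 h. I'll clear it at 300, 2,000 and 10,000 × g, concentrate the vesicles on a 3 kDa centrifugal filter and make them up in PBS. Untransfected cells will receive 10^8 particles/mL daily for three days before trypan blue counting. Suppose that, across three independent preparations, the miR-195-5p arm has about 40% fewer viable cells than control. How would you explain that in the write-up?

My first reading would be that the donors packaged miR-195-5p into vesicles, which then slowed the recipients' growth. That fits a microRNA that targets cell cycle genes, and three preparations suggest the effect is reproducible.

But what else is in that concentrate? You never change the medium, so leftover mimic and RNAiMAX are still there at harvest. Small lipid complexes can survive the 10,000 × g spin, and a 3 kDa filter retains them, along with the roughly 14 kDa duplex and most secreted proteins. Naked RNA would enter cells poorly, but complexed RNA is built to get in.

Could there be enough? If the medium holds roughly 10^9 to 10^10 particles/mL, your dose amounts to a 10- to 100-fold dilution. That gives up to about 0.1 to 1 nM mimic daily, before uptake and decay. Mimics can work in that range, so I can't dismiss it. The control arm won't help, because its leftover complexes lack the active sequence.

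I'd wash the donors after transfection, collect in fresh medium, and purify on a density gradient, testing both vesicle and vesicle-depleted fractions. I'd also take mimic and RNAiMAX in cell-free medium through your original procedure. RNase alone won't settle it, since the lipid also protects RNA.

For now, write that concentrated conditioned medium from miR-195-5p-transfected cells reduced viable cell numbers by about 40%, and that direct carryover is a plausible cause. These data don't establish vesicle-mediated signalling.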